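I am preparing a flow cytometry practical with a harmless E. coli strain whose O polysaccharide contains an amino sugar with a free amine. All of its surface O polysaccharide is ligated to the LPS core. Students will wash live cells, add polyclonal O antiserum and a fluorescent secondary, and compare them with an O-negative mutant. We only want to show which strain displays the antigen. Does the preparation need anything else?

Your live preparation is suitable. Formalin treatment before washing is useful when an amino-bearing polymer sits on the cell as loose capsule, as in some deep-rough mutants, and can be lost during handling. Your antigen is covalently joined to LPS, so it will stay through the washes.

Have students incubate with titrated antiserum for an hour in the cold, wash, and add secondary for an hour on ice. After a final wash, they should acquire, subtract the secondary-only mean, and compare the two strains. Include a preimmune serum control.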